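Below its response threshold, a working system is hard to tell from one that cannot respond. Vesicles with a little of the lipid PI3P are readily tethered by the yeast complex HOPS, for instance. The related CORVET needs around a tenth of the lipid to be PI3P, in a suitable mixture, and appears inert under the HOPS conditions. A customary setting is proven only for its original subject.

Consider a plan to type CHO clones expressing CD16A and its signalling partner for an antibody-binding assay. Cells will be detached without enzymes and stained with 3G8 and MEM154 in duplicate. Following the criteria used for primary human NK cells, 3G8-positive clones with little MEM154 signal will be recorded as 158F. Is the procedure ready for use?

The criteria have moved to a new host without being retested. Primary cells occupy the position of HOPS, and clones with less receptor could, like CORVET, miss the threshold. Binding by V would then be attributed to F.

This needs checking in CHO cells, which may be bright enough. In NK-92, V transfectants can stain clearly with 3G8 but weakly with MEM154 that works on donors, probably through low receptor density. Weak staining alone therefore cannot establish F. Whereas CORVET needs a richer recipe, these clones need an independent assignment, by sequencing cDNA across residues 48 and 158. Admit MEM154 as support only if verified V and F CHO clones, cultured alike and similar in 3G8 signal, separate reproducibly.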